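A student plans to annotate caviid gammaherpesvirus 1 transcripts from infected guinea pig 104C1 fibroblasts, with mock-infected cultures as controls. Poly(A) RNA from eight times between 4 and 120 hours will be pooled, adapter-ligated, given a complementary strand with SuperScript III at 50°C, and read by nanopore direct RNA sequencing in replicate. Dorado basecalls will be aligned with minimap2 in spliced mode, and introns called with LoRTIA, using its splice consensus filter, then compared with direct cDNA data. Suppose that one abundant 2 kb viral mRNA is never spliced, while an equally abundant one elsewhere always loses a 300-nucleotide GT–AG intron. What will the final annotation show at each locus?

Spliced alignment and consensus filtering were developed largely for cellular eukaryotic mRNAs. They rely on polyadenylated transcripts, conventional splice sites and reads that map uniquely. Gammaherpesvirus mRNAs are made in the nucleus by host polymerase II and processed by the host machinery, so they generally meet these requirements, and a 300-nucleotide GT–AG intron is an easy case.

One concern is that sequencing or alignment errors could create a false intron in the unspliced message. Nanopore deletions are common, but most span only a few bases. A false annotation would require a much longer gap recurring at the same coordinates, with acceptable splice motifs and aligned sequence on both sides. Tandem repeats can encourage this, but none is indicated here. Occasional gapped reads should be greatly outnumbered by continuous ones and fail the support or consensus filters.

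Reverse transcriptase can also jump between short repeats, producing apparent introns in cDNA. Here, however, the SuperScript III product only stabilises the template, while the original RNA passes through the pore. A jump in the complementary strand cannot delete bases from that RNA. Such artefacts could appear in the direct cDNA comparison, where their absence from the RNA reads would expose them.

Finally, compact herpesvirus genomes contain overlapping transcripts, and direct RNA reads often lack their extreme 5′ ends. This can blur start sites or add neighbouring isoforms, but abundant, strand-specific long reads should still resolve these two splicing patterns.

The annotation should therefore show a single-exon transcript of about 2 kb at the first locus and a spliced transcript at the second, with its 300-nucleotide GT–AG intron supported by both direct RNA and cDNA reads. The exact 5′ ends will be less certain than the splice junction.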